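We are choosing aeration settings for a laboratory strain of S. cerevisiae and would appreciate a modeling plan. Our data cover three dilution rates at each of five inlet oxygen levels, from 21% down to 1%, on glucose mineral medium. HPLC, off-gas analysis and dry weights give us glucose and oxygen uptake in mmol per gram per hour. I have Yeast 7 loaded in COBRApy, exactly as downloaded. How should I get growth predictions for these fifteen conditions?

Make one network correction before trusting any predictions. Yeast 7 contains a mitochondrial aspartate transport reaction, r_1117, that does not match the documented functions of its assigned protein, Agc1. A loop through it raises predicted growth at high glucose-to-oxygen ratios even when both uptakes are constrained. It probably provides energy without respiration, so your air-fed cultures could fit well and hide the problem.

1. For each condition, set the bounds of r_1714 to `(-q_glucose, -q_glucose)` and those of r_1992 to `(-q_oxygen, -q_oxygen)`, where each q is your positive measured rate. Without the oxygen constraint, the model misses the onset of fermentation.

2. Save an unedited copy, then apply `model.reactions.get_by_id("r_1117").bounds = (0, 0)` for all fifteen conditions. Keep the real aspartate-glutamate exchanger active.

3. Maximize growth in both copies. Plot prediction minus dilution rate against `q_glucose / q_oxygen`. Expect less overshoot at large ratios and little change where agreement was already good.

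4. If an overshoot remains, load the worst condition and run `cobra.flux_analysis.pfba(model, fraction_of_optimum=1.0)`. This keeps growth optimal while minimizing the sum of absolute fluxes. Sort the fluxes by magnitude, looking for internal values far above substrate uptake and for unusually large exchanges. Any loop still running is probably contributing to growth.

5. Read what is documented for the protein behind each reaction in that loop. Block one unsupported reaction at a time and recompute all fifteen conditions, so you can see whether it harms predictions elsewhere.

6. Adjust ATP maintenance or rescale only once that is finished. Doing so earlier would bury a structural error in a fitted number. Assess slope and residuals, because correlation can stay high when every prediction is too large.

If you later add a nitrogen-only condition, validate it separately. The correction has not been tested without oxygen, and you should first check whether the model can grow anaerobically on your medium.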